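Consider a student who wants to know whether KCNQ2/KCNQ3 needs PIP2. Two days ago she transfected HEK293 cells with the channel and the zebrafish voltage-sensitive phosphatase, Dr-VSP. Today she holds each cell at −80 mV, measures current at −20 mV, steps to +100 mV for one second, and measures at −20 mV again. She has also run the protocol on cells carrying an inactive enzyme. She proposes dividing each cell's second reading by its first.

Can she trust that first reading? Ask what the enzyme has been doing since transfection.

With a rapamycin-recruited phosphatase such as Pseudojanin, we would have reason to worry. Rapamycin changes where that enzyme sits, but its catalytic domains are always on. Expressed with its membrane anchor, it can nearly eliminate a sensitive current such as KCNQ1/KCNE1 before the experiment begins. Experience varies between laboratories, so anyone using it should check by comparing uninduced current per unit capacitance with that of phosphatase-dead controls.

Our student, however, is using Dr-VSP, whose catalytic activity is switched on by strong depolarisation. It is essentially off at the resting potential of these cells, at her holding potential and at her test potential. Her first reading therefore comes before depletion, and her proposed ratio is right.

Here is how she should proceed. First, she accepts recordings with a good seal, steady series resistance and a stable current before the large step. Second, she subtracts leak and averages the steady current at −20 mV just before that step. Third, she measures current at a fixed, short delay after returning to −20 mV, allowing the gating relaxation to settle but leaving little time for PIP2 resynthesis. Fourth, she calculates inhibition for each cell as 1 − (current after / current before).

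Fifth, she applies identical measurement windows to the cells with inactive enzyme. These show what the large pulse does by itself, through gating or potassium accumulation. Sixth, she compares the two groups, reporting the mean difference and its confidence interval with the cell as the unit. Finally, she looks for recovery over the following tens of seconds as the lipid is remade.

If the active enzyme produces a reversible fall beyond that in the controls, she can conclude that the current depends on PIP2.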